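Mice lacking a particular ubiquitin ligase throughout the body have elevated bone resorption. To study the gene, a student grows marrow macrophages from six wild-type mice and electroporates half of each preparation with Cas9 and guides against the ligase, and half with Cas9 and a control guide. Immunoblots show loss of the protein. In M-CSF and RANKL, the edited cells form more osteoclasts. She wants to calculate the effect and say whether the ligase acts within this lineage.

A cultured precursor's response reflects both its present genotype and the animal it came from. For a culture from donor i, write:

Y = B(i) + H(i) + G + error.

Here Y is the osteoclast count, B is the donor's baseline, H is the lasting influence of its internal environment, and G is the effect of losing the gene within the cells, which is zero in controls.

When marrow from knockout animals is compared with marrow from controls, the expected difference is G + H(knockout) − H(control). Mutant surroundings may have primed or enriched the precursors, so that difference can be large even if G is zero. Such a comparison cannot support an intrinsic role.

This student's donors, however, were all wild type. The gene was intact until the cells were in culture, and both halves of each preparation share the same past. Subtracting one from the other cancels B and H:

d(i) = Y(edited) − Y(control) = G + error.

The ordinary paired analysis is therefore correct.

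1. Average replicate wells to obtain one count per donor and condition at each RANKL dose.
2. Calculate d for each of the six donors.
3. Take the mean of these differences as the estimate of G.
4. Using their standard deviation s, form the 95% confidence interval as the mean ± 2.57 × s/√6.
5. Make the routine editing checks that viability is comparable and that independent guides agree.

An interval above zero supports the reading that the ligase restrains differentiation from within the osteoclast lineage, and she can report it that way. No additional experiment is needed to remove the influence of a mutant host, because these cells never had one. How much this action contributes to resorption in the whole mouse is a separate question for lineage-restricted deletion.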